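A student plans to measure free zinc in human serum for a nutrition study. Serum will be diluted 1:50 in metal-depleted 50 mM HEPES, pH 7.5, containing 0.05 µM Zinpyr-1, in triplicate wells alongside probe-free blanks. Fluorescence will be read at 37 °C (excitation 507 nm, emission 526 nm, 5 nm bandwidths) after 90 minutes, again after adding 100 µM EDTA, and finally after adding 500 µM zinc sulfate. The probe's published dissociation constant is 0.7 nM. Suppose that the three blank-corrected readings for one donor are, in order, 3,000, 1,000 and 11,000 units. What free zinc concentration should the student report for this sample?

The three readings place the sample between the probe's zinc-free and zinc-saturated states. Fractional saturation is (3,000 − 1,000)/(11,000 − 1,000), or 0.20, and free zinc is the dissociation constant multiplied by the ratio of bound to unbound probe. This gives 0.7 nM × 2,000/8,000 = 0.175 nM.

Serum proteins could shift the probe's spectrum, which would alter the intensity seen through 5 nm bands. However, all three readings come from the same well, with the same serum and wavelengths. Any consistent change in the brightness of either probe form is already included in the minimum and maximum, and the signal remains linear in the fraction bound. A shift would matter if it erased the difference between those forms or changed independently of zinc binding between readings. The elevenfold range rules out the first, and nothing here suggests the second.

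The probe could also remove enough zinc to lower the concentration it reports. At 20% saturation, 50 nM probe holds 10 nM zinc. Typical serum containing roughly 13 µM total zinc supplies about 260 nM after dilution, most of it exchangeable, so the probe takes only around 4 to 5%. That is too little to change the interpretation.

Finally, the dilution might seem to require a fiftyfold correction. Free zinc is buffered, mainly by albumin, and depends on the ratio of occupied to unoccupied binding sites. Dilution lowers both together, leaving roughly 12 µM albumin and approximately the same free concentration. Multiplying by fifty would therefore greatly overstate it.

The student should report about 0.18 nM free zinc (175 pM), without a dilution multiplier, stating that it was measured in 1:50 serum at pH 7.5 and 37 °C using the published dissociation constant of 0.7 nM.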